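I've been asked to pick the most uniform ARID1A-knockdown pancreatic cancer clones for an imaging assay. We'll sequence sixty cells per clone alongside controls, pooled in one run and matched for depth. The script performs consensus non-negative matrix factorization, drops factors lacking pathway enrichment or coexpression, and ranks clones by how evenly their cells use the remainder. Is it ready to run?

Batch and depth differences would be most people's worry, but pooling and matching address those. What bothers me is that candidates get deleted for lacking a conventional appearance. Any such rule loses the odd true cases together, leaving a picture tidier than reality. Vaccine researchers risk this when they demand detectable particles from antigen-peptide fusions: one that looks unassembled can still immunize well, possibly through weak assembly in tissue.

My equivalent is a factor with no recognizable signature. Once it's dropped, a clone whose cells differ in scattered ways could look steady on everything left. I might recommend one of our most variable clones as our most uniform.

In this system an unenriched, weakly coexpressed factor can measure transcriptional variability, probably because it gathers cells that derepress different genes. So the script needs a test before any deletion. I'll take each factor's top twenty genes and top 5% of cells with nonzero usage, and calculate cell-cell similarity. I'll also correlate each clone's median usage with its median distance to its centroid in thirty principal components. Against thirty gene-wise shuffles, a variability factor should give lower similarity and a stronger positive correlation. I'll seek support from ATAC peak entropy, without expecting identical genes in another line. If the tests agree, high usage will count against a clone.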